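Suppression scores in visual search are supposed to measure how well someone learns to ignore a distracting location. I read that they also rise with distractibility, since distractible people have more to suppress. Researchers need distractor-free trials to tell these apart. In general, discarding the apparently uninteresting part of an experiment can hide what is driving the score.

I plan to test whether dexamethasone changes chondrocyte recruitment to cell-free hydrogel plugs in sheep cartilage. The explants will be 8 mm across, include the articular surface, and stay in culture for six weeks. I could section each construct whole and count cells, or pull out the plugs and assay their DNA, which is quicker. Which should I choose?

Either total could rise with a second property of the specimen, flattering whichever group has more of it. Recruitment corresponds to learning here, and surface decay to distractibility. In cattle explants, an eroding surface probably frees the cells that reach the implant. If dexamethasone slows matrix breakdown, deteriorating controls could gather more cells, and I'd wrongly blame the drug for blocking migration. With mixed results across labs, and a different species, I have to check this.

I'll section them whole, because the cartilage holds the information that the distractor-free trials held. Every vertical section gets a blind erosion grade, 0 to 3, beside its plug count, with fresh tissue as the reference. I'll report counts both overall and at similar grades, noting that this matching is unvalidated. If release explains a gap, it should shrink among equally eroded explants.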